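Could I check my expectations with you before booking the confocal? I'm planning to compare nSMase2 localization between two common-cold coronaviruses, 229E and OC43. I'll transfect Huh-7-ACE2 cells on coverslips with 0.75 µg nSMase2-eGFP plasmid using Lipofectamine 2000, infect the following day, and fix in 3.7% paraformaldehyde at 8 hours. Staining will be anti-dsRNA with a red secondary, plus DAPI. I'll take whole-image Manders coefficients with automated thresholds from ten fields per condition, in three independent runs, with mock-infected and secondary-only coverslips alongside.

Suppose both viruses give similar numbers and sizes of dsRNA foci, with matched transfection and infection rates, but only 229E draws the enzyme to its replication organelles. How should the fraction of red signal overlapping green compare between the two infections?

The red-over-green Manders coefficient is the share of dsRNA intensity lying in pixels where eGFP exceeds threshold. Recruitment raises it by placing above-threshold green at foci that would otherwise lack it.

The main risk is saturation. If overexpressed enzyme filled the cytoplasm above threshold, nearly every focus in a transfected cell would overlap green with either virus. However, nSMase2 is membrane-anchored and lies mainly at the plasma membrane and Golgi region. A confocal resolves roughly 0.25 µm laterally and 0.8 µm axially, against a cell body several micrometres thick, so much of the cytoplasm should remain distinguishable from those pools. Chance overlap might be roughly 10–30%, whereas it would have to approach the recruited value, perhaps 60–80%, to erase the contrast. Inspecting the threshold masks would reveal such flooding. Replication vesicles, roughly 0.2–0.3 µm across, are also small enough for enzyme on their membranes to overlap the RNA inside optically.

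A second risk is dilution by infected but untransfected cells, which contribute red without green. If roughly 40% of infected cells express the construct, illustrative within-cell overlaps of 0.7 and 0.2 become whole-image values of 0.28 and 0.08. With transfection and infection matched, this shrinks both values while preserving their order.

The fraction of red overlapping green should therefore be higher for 229E than for OC43. OC43 should show a low, nonzero background overlap, while 229E should lie clearly above it, though probably well below one.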